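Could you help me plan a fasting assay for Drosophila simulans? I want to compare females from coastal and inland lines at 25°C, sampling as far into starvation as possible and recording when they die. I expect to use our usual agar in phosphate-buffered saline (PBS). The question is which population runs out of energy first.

Test the medium first. In a laboratory genotype of D. melanogaster, females starved at 29°C live longer on mineral agar than on PBS. Your species and temperature may behave differently.

Make 2% agar with only the published holidic diet's ions, trace metals and acetic acid buffer. Divide one batch between that and 2% PBS agar, a few vials of 15 apiece, and score deaths twice a day. Death alone won't show that energy ran out, so measure triglyceride and glycogen in dying females. Move both populations to mineral agar if it extends survival, and otherwise keep PBS.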